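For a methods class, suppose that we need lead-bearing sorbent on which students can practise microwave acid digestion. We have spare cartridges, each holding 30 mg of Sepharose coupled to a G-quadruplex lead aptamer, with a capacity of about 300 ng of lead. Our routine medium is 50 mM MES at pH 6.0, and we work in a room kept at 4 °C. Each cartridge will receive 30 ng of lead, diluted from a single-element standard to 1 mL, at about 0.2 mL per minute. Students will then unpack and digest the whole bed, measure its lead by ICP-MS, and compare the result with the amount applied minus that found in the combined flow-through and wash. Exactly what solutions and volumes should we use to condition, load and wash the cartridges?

Your routine MES is the natural choice for all three steps, provided nothing in it or the handling prevents a useful amount of lead from staying on the bed.

MES binds lead only weakly, and at pH 6.0 and 30 ng/mL, hydroxide precipitation is not a concern. The base used to adjust the buffer may supply sodium or potassium, which can occupy G-quadruplexes. However, lead generally binds these structures much more tightly, and you are using only 30/300 = 10% of capacity. Lead itself promotes folding, so there is no reason to add salt.

The standard brings nitric acid, which could lower the pH. Assuming a 1,000 mg/L stock in about 0.3 M acid, dilution to 0.030 mg/L leaves 300 mM × 0.030/1,000 = 0.009 mM acid, negligible against 50 mM MES.

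The cold favours the folded aptamer but could slow binding during the 1/0.2 = 5 minutes of loading, and washing could remove some lead. Neither spoils this exercise, because whatever escapes is collected and subtracted. Likewise, lead held nonspecifically by Sepharose or left in the pore liquid counts correctly, because students digest the whole bed. You need a measurable, known load, which does not require complete or selective capture.

Use 50 mM MES at pH 6.0 throughout, with no additives, at 4 °C and about 0.2 mL per minute. Condition each cartridge with 2 mL and discard the effluent. Freshly dilute 10 µL of the 1,000 mg/L standard to 10 mL with MES, giving 1,000 × 0.010/10 = 1 mg/L, or 1 ng/µL. Mix 30 µL of this with 970 µL of MES and load the whole 1 mL. Wash with 1 mL of MES, first using it to rinse the loading tube, and expel the free liquid with air. Collect the flow-through and wash together in a preweighed tube to establish their volume, then acidify for ICP-MS as usual.

I expect most of the 30 ng to remain on the bed. I am fairly confident of that, and more confident that the digest will match the amount calculated by difference within analytical error.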